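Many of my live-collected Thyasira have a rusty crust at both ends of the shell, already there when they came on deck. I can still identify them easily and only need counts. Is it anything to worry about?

No, that is normal for Thyasira, and it won't affect your counts. The crust is an iron-rich deposit that forms while the animal is alive. It draws oxygenated water into mud containing dissolved iron, which precipitates where the water enters and leaves, at the front and back of the shell. Since it was there on deck, it isn't a sign of trouble with your preservation.

Leave it on, as scraping or acid cleaning will easily ruin such thin shells. If a patch ever hides a feature you need, try a wet, fine paintbrush on that specimen alone.

The crust can persist after death, so don't use it as evidence that an animal was collected alive. Count those with tissue inside, which you can usually see by lighting the wet shell from below, and open any doubtful closed ones, since they may be full of mud. It is also worth showing a crusted specimen to anyone helping with the sorting, because small, heavily coated individuals can pass for rusty sediment grains.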